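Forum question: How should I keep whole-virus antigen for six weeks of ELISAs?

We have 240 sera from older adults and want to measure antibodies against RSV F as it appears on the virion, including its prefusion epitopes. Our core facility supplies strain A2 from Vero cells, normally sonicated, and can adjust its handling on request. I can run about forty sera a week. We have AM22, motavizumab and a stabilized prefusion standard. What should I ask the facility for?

Best answer: Most people would request one untreated batch and refrigerate it, expecting it to stay native. However, F refolds spontaneously and irreversibly. Sonicated stocks can start with little prefusion F, and expect almost none after about three days at 4 °C. For six weeks of work, you need gently harvested material that is fixed while fresh.

1. Set up a sandwich ELISA with a capture antibody that blocks neither AM22 nor motavizumab. Titrate samples beside your standard. For each detector, choose a linear-range absorbance and multiply the standard concentration giving it by the sample's dilution factor at that absorbance. Divide the AM22 concentration by the motavizumab concentration to get the relative prefusion level.

2. Choose the harvest time by this ratio, starting around 60 hours after infection. Have the material scraped and clarified cold, without sonication. Measure immediately and use anything unfixed that day.

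3. Fix fresh aliquots in a formaldehyde series for 12–24 hours at room temperature, alongside an untreated control. Center it near 0.05%. The useful window is roughly 0.02–0.2%. Around 0.01% or less, F still decays, while around 0.3% or more, both antibodies lose binding.

4. Pick the middle of your own window, requiring a high ratio and retained total F. Record whether your percentages mean formaldehyde or formalin.

5. Dialyze into high salt, such as 550 mM sodium chloride, because low ionic strength may trigger refolding. Store at −80 °C and verify inactivation separately.

6. Check fresh, aged and fixed aliquots over the six weeks. Weak AM22 with retained motavizumab binding means conformational loss, provided AM22 still detects the standard. Losing both suggests overfixation, lost antigen or failed capture.

These ranges rest on limited evidence from one strain and cell line, so do run your own series. The ratio says nothing about infectivity or vaccine safety.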